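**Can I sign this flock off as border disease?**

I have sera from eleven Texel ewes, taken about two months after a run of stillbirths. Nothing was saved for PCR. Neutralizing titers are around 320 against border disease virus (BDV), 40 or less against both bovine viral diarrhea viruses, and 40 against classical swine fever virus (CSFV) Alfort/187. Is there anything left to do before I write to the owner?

Most people would apply the fourfold rule and report BDV. However, a CSFV-related ovine pestivirus can produce this same profile, because the antibodies it induces may neutralize genotype 2 CSFV strongly while barely recognizing Alfort/187, which is genotype 1.

Have a reference laboratory repeat the panel to endpoint, adding two genotype 2 strains and ideally the ovine virus. Compare each species' highest titer. Report probable BDV only if it still leads fourfold. If genotype 2 exceeds BDV and the bovine viruses fourfold, notify the veterinary authority. That pattern has limited validation and does not prove swine fever.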